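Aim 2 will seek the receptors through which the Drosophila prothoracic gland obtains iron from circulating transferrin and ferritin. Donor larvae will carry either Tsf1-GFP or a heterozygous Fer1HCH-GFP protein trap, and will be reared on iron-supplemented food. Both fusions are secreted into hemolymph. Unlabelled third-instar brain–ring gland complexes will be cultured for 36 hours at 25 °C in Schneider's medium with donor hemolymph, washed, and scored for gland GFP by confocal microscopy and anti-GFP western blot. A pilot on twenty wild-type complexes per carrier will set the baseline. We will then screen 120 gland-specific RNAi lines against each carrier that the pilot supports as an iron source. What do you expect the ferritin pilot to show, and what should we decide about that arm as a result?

Both fusions reach the hemolymph, so secretion should not limit the pilot, and iron-fed donors should supply reasonable amounts of ferritin. The recipients are unlabelled, so their own ferritin cannot produce a GFP signal. Thirty-six hours ought to allow uptake. Lysosomal acidity could quench fluorescence, but the western should still detect GFP or its fairly resistant core.

What matters more is whether the tagged carrier behaves like the native one. That is plausible for Tsf1, where one GFP on one polypeptide leaves most of the surface free. Ferritin, however, is a cage of twelve heavy and twelve light chains, so the same tagging strategy can put several bulky GFPs around the surface a receptor must recognise. They also enlarge a particle that already has to cross the gland's basement membrane.

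Heterozygosity supplies untagged heavy chains, which helps cages assemble and store iron. It does not ensure that the visible cages bind normally. If the alleles contribute equally and mix freely, an average cage carries about six GFPs. Any cages with few or no tags might enter best while contributing least to your signal. Successful secretion says little about this, because leaving a donor cell and entering the gland require different interactions.

I therefore expect little or no convincing ferritin-GFP inside the gland, with a weak or blank western, even if native ferritin delivers iron. Twenty complexes would only make that negative more reproducible, and both readouts depend on the same tag. An RNAi screen for reduced uptake would then have no signal to reduce.

Hold the 120-line ferritin screen, but do not reject ferritin as an iron source on that result. Let the arm depend on one further test, using purified, untagged fly ferritin loaded with iron-55 and counting washed, dissected ring glands, with excess unlabelled ferritin as the competition control. I am only moderately confident that the pilot will be negative, but very confident that a negative would not exclude native ferritin.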